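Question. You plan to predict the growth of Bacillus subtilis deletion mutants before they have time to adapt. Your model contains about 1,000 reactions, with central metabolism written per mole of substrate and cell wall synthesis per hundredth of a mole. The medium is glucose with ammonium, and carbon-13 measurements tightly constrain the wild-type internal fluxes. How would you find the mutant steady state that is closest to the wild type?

Model answer. The usual worry is a poorly determined reference state, but the labelling data largely take care of that.

What remains is to define "closest", which means combining many differences into one number. If each difference is expressed on a scale that someone was free to choose, those choices decide how much it counts. The nearest solution then reflects the bookkeeping as well as the system.

Here, the cell wall reactions have coefficients a hundred times smaller, and thus fluxes a hundred times larger, than they would per mole. Linear MOMA would charge 100 times as much for the same chemical change, and quadratic MOMA 10,000 times. The solver would tend to hold these reactions steady and reroute elsewhere. Growth could move either way, and a gene might be called essential merely because of how the equations were typed.

Any such sum over fluxes depends on reaction scaling, whereas metabolite turnover does not, because the factor cancels when coefficient and flux are multiplied. I would therefore split reversible reactions into nonnegative directions and calculate each intracellular metabolite's total production. I would minimize the summed absolute changes in these totals, subject to steady state, flux bounds and zero flux through deleted reactions, and read growth from the biomass flux. The cancellation holds in any organism, but evidence of better accuracy is limited to yeast, so I would test the predictions against known Bacillus mutants.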